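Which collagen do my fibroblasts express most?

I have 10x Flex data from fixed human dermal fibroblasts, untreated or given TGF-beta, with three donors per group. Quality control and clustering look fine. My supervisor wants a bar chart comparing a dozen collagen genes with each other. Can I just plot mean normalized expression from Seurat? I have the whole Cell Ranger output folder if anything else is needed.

The usual route is to plot normalized gene totals, but that assumes every gene is detected about equally well. In Flex, a total is typically the sum of three probe pairs whose yields can be over a hundredfold apart. Even a very abundant collagen may get nearly all its counts from one probe. Its bar could then be a third the height of an equally expressed collagen with three good probes. Depth normalization will not repair this, and neither will dividing everything by three.

Here is what I would do.

1. Read in the raw probe-by-barcode matrix and subset it to the cells in your Seurat object.
2. Take the mean of every probe with zeros included. Combine donors and treatments so that neither group decides the selection.
3. Work out r = probe mean / best probe mean for the same gene. Also plot each probe's share, which is its mean divided by the sum of that gene's probe means. This is the most useful step, because it shows what each bar rests on.
4. Discard probes with r < 0.2. Look at the histogram of r and try 0.1 and 0.3 as well, since the threshold is only a heuristic. Don't trust r for collagens with hardly any counts.
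5. Count what remains. Losing roughly a third of all probes would be unsurprising, though that expectation rests on little evidence. Use a single list across samples and runs.
6. For each gene in each cell, divide the summed counts of the kept probes by the number kept. Then normalize.
7. Make sure the strongest probes appear in the cells you expect, since they could be off-target, and that discarded probes don't pick out a rare cluster.

Draw the chart both ways and claim only differences that hold in both. The averaged version is not established as more accurate and does not give transcript numbers. If you later test the TGF-beta effect gene by gene, use the sums, because constant probe efficiency largely cancels and count models need integers.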